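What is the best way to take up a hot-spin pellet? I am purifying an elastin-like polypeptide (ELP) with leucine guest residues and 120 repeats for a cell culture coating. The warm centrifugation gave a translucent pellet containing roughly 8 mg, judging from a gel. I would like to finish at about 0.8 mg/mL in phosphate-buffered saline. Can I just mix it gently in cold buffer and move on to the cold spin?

Yes. Cold mixing can fall short with short, hydrophobic ELPs, such as leucine constructs of around 20 repeats, especially above roughly 0.4 mg/mL. Those can remain aggregated far below the temperature at which they came together, so they call for minimal warming and bath sonication on ice before the cold spin. Yours has 120 repeats. Leucine chains of that length normally redissolve on cooling at your intended concentration, so use the ordinary procedure.

1. Chill your buffer on ice, and cool the centrifuge and rotor to about 4 °C.
2. Remove the remaining warm supernatant, taking care to drain any added salt solution, and place the tube on ice.
3. Add 10 mL of cold buffer. This is your 8 mg divided by the target of 0.8 mg/mL.
4. Loosen the pellet with a pipette tip and mix gently without making foam. Keep it cold, pipetting occasionally or rotating the tube in a cold room, until the translucent material has dissolved. Some contaminant debris may remain.
5. Centrifuge cold at your usual speed and duration to remove that debris.
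6. Transfer the supernatant, which holds your ELP, to a clean, chilled tube. Keep the pellet for the moment.
7. Run equivalent portions of supernatant and pellet on a gel. If the supernatant needs further purification, repeat the hot and cold cycle.
8. Measure the final concentration before making your coating, since your starting amount was only an estimate.

Results on redissolution vary somewhat among laboratories, so use the gel in step 7 to confirm that your own construct behaves as expected. Once you see that the ELP band is mainly in the supernatant, you can throw the pellet away and carry on with the coating.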